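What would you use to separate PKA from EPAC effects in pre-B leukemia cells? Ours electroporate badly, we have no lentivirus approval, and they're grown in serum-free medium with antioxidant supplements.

I'd use selective, cell-permeable cAMP analogs, which need no transfection.

1. Compare 6-Bnz-cAMP (100 to 300 µM) for PKA, 8-pCPT-2′-O-Me-cAMP-AM (1 to 10 µM) for EPAC, and both together, with 8-CPT-cAMP as your reference. Serum-free medium helps, because serum esterases cleave AM esters.

2. Confirm selectivity with phospho-VASP Ser157 at 30 minutes and a Rap1-GTP pulldown at 5 to 15 minutes.

3. Test PKA dependence by adding Rp-8-Br-cAMPS (100 to 500 µM) an hour before forskolin. H89 and the EPAC inhibitor ESI-09 offer only supporting evidence, given their off-target effects.

Check overnight viability with each analog in your actual medium first, with and without the antioxidants if possible, since they could mask a redox-dependent effect. If they include N-acetylcysteine, replace it with 100 µM ascorbate. At millimolar levels it can make 8-CPT-cAMP and 8-pCPT-2′-O-Me-cAMP lethal to these cells, and lower doses aren't known to be safe.

If you need genetic confirmation, try self-delivering siRNA such as Accell, which works best without serum.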